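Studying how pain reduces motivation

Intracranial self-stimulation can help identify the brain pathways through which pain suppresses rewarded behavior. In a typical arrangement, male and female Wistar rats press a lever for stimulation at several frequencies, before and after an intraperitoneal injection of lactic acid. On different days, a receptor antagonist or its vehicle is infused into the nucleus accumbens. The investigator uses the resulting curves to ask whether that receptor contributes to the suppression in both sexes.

The answer depends on how strongly each sex is challenged. Mild suppression is easier to reverse, so a uniform acid concentration can create the appearance of a sex-specific pathway. Similar baselines offer no protection. In the Fischer 344 strain, 1.8% in females lowers maximal rate roughly as much as 5.4% in males, while 5.4% can virtually halt female responding, without full recovery in a fortnight. Support for this lasting effect is slight, and findings on sex differ among laboratories. The appropriate Wistar concentrations must therefore be determined directly.

After baselines stabilize, raise the concentration gradually in a few animals of each sex. Subtract the maximal rate after acid from the rate before it, and adopt concentrations yielding comparable, incomplete suppression. Examine the shift in log half-maximal frequency too, although it may be absent in females. Before every further test, verify recovery against the animal's original baseline, because same-day comparisons miss persistent deficits.

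Counterbalance the infusions, confirm reversibility with a known analgesic, and analyze each sex separately, stating its concentration. The procedure matches behavior without proving that pain is equal.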